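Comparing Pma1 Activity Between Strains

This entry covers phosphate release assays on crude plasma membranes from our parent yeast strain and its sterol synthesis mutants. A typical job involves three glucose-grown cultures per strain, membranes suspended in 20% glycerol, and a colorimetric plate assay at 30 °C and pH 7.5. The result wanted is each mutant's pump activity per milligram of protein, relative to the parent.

1. Assay membranes from unstarved cells on the day you make them. Starvation sacrifices about four-fifths of the activity and freezing with storage about half, even with glycerol. Together they can erase the signal.

2. Run separate uninhibited, 400 µM vanadate and 40 µM oligomycin wells. In depleted samples, everything vanadate inhibits may be oligomycin-sensitive background.

3. Report vanadate-sensitive minus oligomycin-sensitive activity, so that other ATPases are excluded.

4. Check thawed against fresh portions before adopting any storage, because these approximate losses have not been established across strains or conditions.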